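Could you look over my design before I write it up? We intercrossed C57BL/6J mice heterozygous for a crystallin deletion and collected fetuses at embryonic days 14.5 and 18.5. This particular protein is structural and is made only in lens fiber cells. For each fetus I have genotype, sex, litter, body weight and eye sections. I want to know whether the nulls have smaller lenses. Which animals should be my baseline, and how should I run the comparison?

Most people would start by comparing nulls with their wild-type littermates, and that is the right choice for you.

It becomes unreliable when a gene acts on the pregnancy itself, as Dio3 does by controlling thyroid hormone exposure in the uterus and placenta. Wild-type littermates can then be delayed or malformed too, and concurrent wild-type × wild-type matings are needed to reveal it. Your protein is structural and confined to the lens, so it has no plausible way to change the environment that the litter shares. You can use the animals you have.

1. Code the slides and measure lens diameter in the central section, blind to genotype.
2. Average the two eyes to get one value per fetus.
3. At each age, model diameter on genotype and sex, with litter as a random effect. Keep heterozygotes as their own group.
4. Report null minus wild-type littermate with its confidence interval.
5. Repeat with body weight as a covariate to see whether any lens difference is out of proportion to body size.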